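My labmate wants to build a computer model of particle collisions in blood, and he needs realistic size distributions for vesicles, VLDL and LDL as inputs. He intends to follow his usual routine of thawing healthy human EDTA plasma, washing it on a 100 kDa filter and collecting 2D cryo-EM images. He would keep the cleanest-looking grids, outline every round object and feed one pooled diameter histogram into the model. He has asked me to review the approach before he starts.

The pooled histogram would be a poor input, because these images do not show the three classes equally well. Human plasma washed on a 100 kDa filter gives a highly granular field with recognizable VLDL, a few small vesicles and indistinct LDL. The evidence amounts to a limited visual reading of micrographs, but he should design around it. Outlining only distinct objects would underrepresent LDL, and his model would inherit that bias.

His selection rule also needs changing. Graininess with indistinct LDL is the expected appearance and does not by itself justify rejecting a grid. Retained protein is the likely cause, but crowded HDL and LDL or losses to the filter or carbon could be responsible, so protein removal alone might not reveal LDL.

I recommend the following procedure.

1. Use plasma from EDTA blood given two 15-minute spins at 2500 × g and 20°C, followed by filtration at 800 nm.

2. Replace the filter wash with size exclusion chromatography, which clears the granular background whatever its origin. Apply 0.5 mL to a 35 nm qEVoriginal Gen 2 column running in DPBS.

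3. Allow 2.9 mL to elute, gather four 0.4 mL fractions, and make grids from the second.

4. Measure vesicles and VLDL as separate classes. They co-isolate, and vesicles are distinguished by their bounding bilayer.

5. Take no LDL numbers from this fraction. The separation is intended to deplete LDL, so its scarcity there says nothing about its share of the particles in blood.

6. Obtain LDL sizes independently, for which separate isolation or NMR is the first thing to try.

He should give the model three separate distributions, taking those for vesicles and VLDL from the second column fraction and reserving an aliquot of each plasma for an LDL sizing attempt by NMR.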